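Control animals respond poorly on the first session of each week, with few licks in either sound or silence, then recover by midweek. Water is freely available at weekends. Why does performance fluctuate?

Most likely they just aren't thirsty on Monday. Free weekend water removes the motivation to lick, and it takes a day or two of restriction to rebuild. Low licking in both sound and silence points to motivation, since forgetting the task would mainly blur the difference between them.

To confirm and fix it:

1. Plot total licks and pre-session weight by weekday. The animals should be heaviest on Monday, when they lick least.
2. Remove the bottles on Sunday, about 22 to 24 hours before testing, to match the weekday interval. If Monday recovers, you have your answer.
3. If it still lags, give a measured weekend ration, within your approved protocol. Weigh daily and supplement any animal falling below your limit, commonly 85 to 90% of its free-drinking weight.
4. If nobody can come in, try weekend water containing about 2% citric acid, which rodents drink in smaller amounts, or treat Monday as an unscored warm-up.

Should the dip persist with weights steady, look for a Monday disturbance such as cage changing, and move it to after testing.

For existing data, apply one minimum lick count in sound trials to every group, because ratios based on a few licks are unstable. Keep important tests between Wednesday and Friday until this is fixed, since an unmotivated animal with tinnitus can look like a well-suppressed control.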